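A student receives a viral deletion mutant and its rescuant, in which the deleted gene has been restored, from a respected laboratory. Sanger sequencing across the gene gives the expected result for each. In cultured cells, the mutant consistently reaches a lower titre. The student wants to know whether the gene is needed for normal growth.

A titre reflects a stock's entire genome, including changes acquired through plaque purification, passage or confused tubes. Stocks with the right target alleles can differ by a dozen or more protein-altering mutations.

**Would more replicates settle the matter?**

No. Replicates from the same stocks reproduce the effects of the same hidden mutations. How often pairs are mismatched is poorly known, so this pair needs its own check.

**What should the student do?**

She should sequence the whole genomes of the assayed stocks, align them to one reference, and list substitutions, indels, large deletions and foreign sequence. Each variant needs a coding effect and a frequency, calculated as supporting reads over total reads at the site. Outside the repair, the stocks should share essentially all near-fixed variants.

**What can she then conclude?**

If only the deletion differs, she can attribute the defect to it, although it may also affect adjacent genes. Further differences weaken that claim without disproving it. She should then rebuild the pair from one clone, resequence it and measure again.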